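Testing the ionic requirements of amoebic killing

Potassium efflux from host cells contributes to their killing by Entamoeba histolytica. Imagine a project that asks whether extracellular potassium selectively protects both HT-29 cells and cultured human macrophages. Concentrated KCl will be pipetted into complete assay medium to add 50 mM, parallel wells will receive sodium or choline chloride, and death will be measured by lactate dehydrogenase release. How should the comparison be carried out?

The salts in this design are added on top of normal medium, and under those conditions the controls are themselves protective. At 50 mM, sodium or choline chloride can prevent most epithelial killing, and both also protect macrophages. Whether they act on host channels or impair the amoebae is unknown. Although NaCl has only about a third of the potency of KCl, the two can give almost the same reading near saturation. A single high dose can therefore disguise a selective effect.

Begin with each salt at the full dose and at one quarter of it, here 50 and 12.5 mM. Compare them with cells given amoebae and no supplement, since only this comparison shows what a control does on its own. Prepare salt-matched wells without parasites to detect toxicity, and others with detergent to detect interference with the enzyme assay. If KCl alone protects, a single dose suffices. If nothing does, try higher potassium by isotonic substitution before rejecting a role for efflux.

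When a control protects, titrate all three salts in each cell type, for example at 2.5, 5, 10, 20, 35 and 50 mM. Add a potassium sulfate series at half these molarities, which delivers equal potassium without chloride, and express its doses as potassium. Dispense the salts just ahead of the parasites, measure release at 60 minutes, and define killing without additions as 100%. Fit each curve, confirm that it follows the observations, and compare the half-inhibitory concentrations and their confidence intervals.

In macrophages, even a full series may fail to distinguish choline from KCl. A clear separation also leaves open which organism is affected, so a host mechanism needs a separate test, such as treating host cells with micromolar channel blockers for 30 minutes and washing twice before challenge. From the titration itself, report selectivity only where the two potassium salts are similarly potent and the controls require clearly higher doses.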